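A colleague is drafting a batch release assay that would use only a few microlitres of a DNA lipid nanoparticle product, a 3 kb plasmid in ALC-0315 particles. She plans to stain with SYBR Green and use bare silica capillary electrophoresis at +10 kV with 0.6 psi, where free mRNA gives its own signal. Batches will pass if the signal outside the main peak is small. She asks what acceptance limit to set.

A limit is premature, because this assay could pass poorly encapsulated batches. Unlike free mRNA, free plasmid travels with the main particle peak at these settings. She should suppress electroosmotic flow with a dynamic neutral coating and run at −10 kV with 0.6 psi, which brings free DNA out first. Both behaviours are known only from unquantified traces of one plasmid. She therefore needs two known plasmid spikes to enlarge a separate peak by the expected amounts. Set the limit only after that, using matrix-matched calibration of intact and fully disrupted aliquots.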